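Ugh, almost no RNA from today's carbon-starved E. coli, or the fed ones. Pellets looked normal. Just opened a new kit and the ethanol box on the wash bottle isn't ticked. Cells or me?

Probably the wash bottle, since the fed cells failed too. Without ethanol, the wash strips RNA off the column.

1. Ask whether anyone added ethanol, and compare the liquid level with the concentrate volume on the label. If it's missing, add the stated amount of 96 to 100% ethanol, mix and tick the box. If unsure, use a fresh bottle.
2. Test one fed pellet before risking the starved ones.
3. If the yield is still low, check the lysozyme step and the separate ethanol addition before binding, or fall back on TRIzol.

Any saved wash flow-through may hold recoverable RNA, but spare pellets or fresh cultures are safer for expression work. Harvest extra starved cells, as they normally yield less.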